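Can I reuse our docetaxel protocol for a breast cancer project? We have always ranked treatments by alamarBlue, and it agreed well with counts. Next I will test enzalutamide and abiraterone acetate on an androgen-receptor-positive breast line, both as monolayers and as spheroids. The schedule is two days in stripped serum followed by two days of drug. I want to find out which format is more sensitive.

Best answer: The switch to anti-androgens in stripped serum is what catches my eye. On that schedule, prostate cancer monolayers can fluoresce more as the dose increases, even though their DNA and ATP are level or a little lower. The drugs seem to boost dye reduction per cell. With docetaxel, fluorescence and DNA fall together, so your earlier agreement offers no assurance here.

Make DNA content or direct counts your main endpoint. Then validate the dye for each drug in each format:

1. Find the linear range by varying cell number and incubation time. Try 3% reagent first, allowing two hours for monolayers and three for spheroids.
2. Set up vehicle wells in complete serum and in stripped serum. Stripping can lower the readouts by itself, so the stripped wells are your reference.
3. Add cell-free wells with drug and dye. These only test for direct interference. They can be clean, and your untreated standard curve straight, while treated cells still read too high.
4. At every dose, collect fluorescence, DNA and ATP from matched wells, and look at the cells under the microscope.
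5. Remove background and turn each readout into a fraction of vehicle. Work out R = relative fluorescence / relative DNA. The excess over DNA-estimated cell number is 100 × (R − 1) percent.
6. If independent experiments keep giving R above one, report higher reducing activity per unit DNA. Only claim growth when DNA or counts go up, and use a separate death assay before claiming killing.

Be particularly careful when comparing formats. Small prostate spheroids appear to lack the rise and barely respond to abiraterone acetate at all. If only your monolayer signal is inflated, you could mistake that for a difference in sensitivity.

All this rests on one laboratory's prostate work, and the suggested cause, cytoplasmic reductases, is unproven. Your pilot will show whether your breast line does it, and how strongly.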